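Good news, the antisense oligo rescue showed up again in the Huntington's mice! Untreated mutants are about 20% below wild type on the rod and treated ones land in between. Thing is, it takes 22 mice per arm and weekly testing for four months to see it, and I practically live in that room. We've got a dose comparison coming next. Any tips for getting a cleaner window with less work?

I'd test much less often. Weekly runs keep the mice well practiced, which can narrow the deficit, and closely spaced sessions add little independent information.

1. Use your two existing studies to find the age with the best separation relative to scatter. Reanalyze with only two or three time points to see how much precision you lose.
2. Even a few sessions may let mutants compensate, so pilot naive mutants and wild types at that age. If they separate better, skip pretraining, randomize by weight, sex and CAG length, and test only at the endpoint. Otherwise, train once before dosing, randomize by baseline too, then retest only midway and at that best age. Use three trials daily for two days, at 4 to 40 rpm over five minutes.
3. Pilot a harder task on spare mutants and wild types, such as fixed speeds of 24 and 32 rpm or slips on a tapered beam. If it separates them better, introduce it at the endpoint while it's still unfamiliar. Accelerating runs count as practice for fixed speeds, so in trained mice choose the beam or a rapidly reversing rod.
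4. Prespecify one primary endpoint, adjust for baseline if you took one, and test a trend across doses. Track weight too, since it affects latency and treatment may change it.
5. Rank doses by mutant huntingtin lowering in striatum and cortex, using about five or six mice per dose, four to eight weeks after dosing. Take only the best two into behavior.

That last step probably saves the most work. Your rescue is only about 10% of wild-type performance, so even 22 per arm is unlikely to separate neighboring doses. Keep that group size until a pilot shows a wider window.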